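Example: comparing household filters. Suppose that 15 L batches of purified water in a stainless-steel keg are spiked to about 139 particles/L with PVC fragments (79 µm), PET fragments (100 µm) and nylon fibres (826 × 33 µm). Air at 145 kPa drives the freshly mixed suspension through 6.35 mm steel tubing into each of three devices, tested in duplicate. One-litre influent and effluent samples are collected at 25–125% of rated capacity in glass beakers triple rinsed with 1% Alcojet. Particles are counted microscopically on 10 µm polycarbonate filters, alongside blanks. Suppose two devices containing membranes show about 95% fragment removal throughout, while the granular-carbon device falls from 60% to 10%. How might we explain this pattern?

The obvious reading is that the devices capture particles in different ways. A membrane with pores far smaller than these 79–100 µm fragments acts as a sieve, and keeps doing so as it ages, provided that it and its seals remain intact. Granular carbon has much larger passages between its grains, so fragments are held only where they happen to lodge or adhere. With continued use, preferential channels can develop and loosely held fragments can wash out, lowering net removal.

Could fragments lost on the keg, tubing or glassware have been credited to the devices? To create this pattern, those losses would have to be large and fall mainly on the membrane effluents. Yet all three devices share the same delivery system, and influent and effluent go through the same collection and counting, so proportional losses there largely cancel. The carbon device also provides a check: late in the run, roughly nine fragments are recovered downstream for every ten in the influent. Handling that allows such recovery cannot account for 95% removal elsewhere.

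The difference therefore belongs to the devices. The membranes provide sustained size exclusion, letting through about one fragment in twenty even beyond rated capacity. The carbon bed provides partial, deteriorating capture, with passage rising from about four fragments in ten to nine in ten, so that by the end it offers little protection against them.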